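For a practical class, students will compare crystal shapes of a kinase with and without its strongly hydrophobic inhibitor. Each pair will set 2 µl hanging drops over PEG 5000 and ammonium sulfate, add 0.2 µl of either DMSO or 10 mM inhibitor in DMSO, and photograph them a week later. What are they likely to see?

One arm of your comparison contains a substance that is about to lose most of its solvent. Water-repelling compounds often turn solid when that happens, creating a difference unrelated to binding. With about 0.9 mM inhibitor in salt solution, students may find crystals in the controls and only precipitate beside them, then wrongly report that binding prevents crystallization.

Even a clear DMSO stock can precipitate enough to suppress crystals that another vehicle would allow. Rehearse with both DMSO and 10 mM inhibitor in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, adding 0.2 µl per drop. Its micelles probably retain the compound, although experience with it is limited. Include protein-free and inhibitor-free drops, then give the class whichever stock yields co-crystals, with the matching vehicle as their control.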